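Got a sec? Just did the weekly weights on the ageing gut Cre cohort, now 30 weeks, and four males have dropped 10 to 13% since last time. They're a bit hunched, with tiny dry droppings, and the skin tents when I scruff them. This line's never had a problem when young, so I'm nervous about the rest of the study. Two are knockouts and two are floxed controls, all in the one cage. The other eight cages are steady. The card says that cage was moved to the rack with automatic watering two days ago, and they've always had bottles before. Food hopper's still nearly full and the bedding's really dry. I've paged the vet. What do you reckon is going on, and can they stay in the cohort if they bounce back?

They're almost certainly dehydrated, because they haven't learned to use the valve or it isn't delivering. Both genotypes in one newly moved cage points to water, so the rest of your study should be fine.

1. Give them their usual bottle now, with gel and moistened chow on the floor, and warm half the cage.
2. Ask the vet about warmed subcutaneous saline, typically 0.5 to 1 ml each. Call again immediately if any is cold, unresponsive or not drinking, and check the losses against your humane endpoints.
3. Press the valve to check flow and confirm the cage is fully docked. Tell the facility, and check any other moved cages today.
4. Recheck them in a few hours and weigh daily. Expect clear improvement by tomorrow and most of the weight back in two or three days. Any mouse that lags needs another vet examination.

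Yes, they can stay if they recover fully and the vet agrees. Record the incident, hold off stool sampling and gut assays for about two weeks, and decide now to run the final analysis with and without that cage. I'd keep the whole cohort on bottles from here.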